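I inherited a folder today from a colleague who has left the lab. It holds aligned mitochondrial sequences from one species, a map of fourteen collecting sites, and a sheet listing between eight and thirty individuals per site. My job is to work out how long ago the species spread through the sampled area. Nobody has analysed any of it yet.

Arlequin will give me τ, but I need to know what that number describes. Its spatial expansion model accommodates a spike at zero and one further peak. Faced with two further peaks, it can follow the larger and escape rejection, leaving a whole event unreported.

So I will fit the polymorphic sites with ten or more sequences and look at every overlay for an ignored hump. Because chance can erase a hump locally, I will also pool sites with no major barrier between them. Structure alone can create pooled humps, so I want to see them repeated within sites.

One consistent hump with a good fit lets me keep τ and its bootstrap interval. Two humps, or two clusters of τ, mean simulating both one and two expansions, 1,000 times each with my sample sizes, and comparing envelopes and individual runs.

Each supported mode then gives years = mode × generation time/(2 × rate per site per generation × sequence length). The evidence for double-expansion dating is thin, so I would map haplotype clusters for contact zones and request nuclear data.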